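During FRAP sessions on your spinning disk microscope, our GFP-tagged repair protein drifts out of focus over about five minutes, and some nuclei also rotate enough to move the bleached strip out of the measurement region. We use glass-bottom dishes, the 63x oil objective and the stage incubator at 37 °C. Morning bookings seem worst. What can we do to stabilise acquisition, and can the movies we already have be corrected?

The focus drift is most likely thermal, especially as mornings are worst. A cool oil objective draws heat from the dish, and focus moves until the temperatures settle. Nuclear rotation is usually real cell movement and needs a separate fix.

For your next session:

1. Switch on the incubator and objective heater, if fitted, at least two hours ahead, or ask for them to be left on overnight. Prewarm the oil and medium.
2. Clamp the dish flat, keep the lid on, and let it settle in contact with the oil for 20 to 30 minutes.
3. Use hardware focus lock if available. Otherwise, take three to five slices about 1 µm apart, provided recovery is slow enough.
4. Plate on fibronectin and choose flat interphase cells at 70 to 80% confluence, which tend to move less.
5. Add a red nuclear marker such as H2B-mCherry for alignment, and stop recording once recovery plateaus.

If drift persists, image beads dried onto a dish for ten minutes. Drift that slows suggests incomplete warming, oscillation suggests heater cycling or air conditioning, and jumps suggest a loose dish or tugging tubing. Stable beads point to the cells moving, so reduce illumination if they are rounding up.

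In your existing movies, rotation within the image plane is usually correctable. Crop each nucleus in Fiji, run StackReg in Rigid Body mode, and check the alignment around the bleach frame, where the dark strip can mislead it. If that fails, move the measurement region manually using nucleoli as landmarks. Then subtract background, divide the strip intensity by that of the whole nucleus, and normalise to the prebleach ratio.

Lost focus cannot be restored from a single plane, so trim those movies using a consistent rule and exclude nuclei that tilt. Trimmed curves can still be compared for early recovery, but mobile fractions and half-times will be unreliable without a plateau.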